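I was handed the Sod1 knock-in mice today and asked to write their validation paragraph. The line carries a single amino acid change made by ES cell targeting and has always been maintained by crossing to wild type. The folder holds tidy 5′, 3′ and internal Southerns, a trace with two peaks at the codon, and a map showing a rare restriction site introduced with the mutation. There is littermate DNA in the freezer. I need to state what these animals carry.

Southern fragment sizes describe only the DNA between the cuts. If targeting duplicated a longer stretch, a normal copy could sit beside the mutant without shifting any band. Every carrier we have also has an untargeted chromosome, which supplies normal bands and the normal base regardless. So this folder cannot prove replacement, and peak heights are too unreliable to help. I have no good estimate of how common duplications are, so I will test the line.

My first job is dosage, since it decides everything else. I will run digital PCR on the frozen DNA with an unlinked reference and a target present in both versions. Copy number is 2 × (carrier target/reference) ÷ (wild-type target/reference). Replacement predicts two copies, equal normal and mutant amounts, and a half-strength normal band after loading correction. A retained copy predicts three, twice as much normal as mutant, and a full-strength band.

I will also intercross carriers. Homozygotes with no normal sequence would close the question. If none seem to appear, I must check dosage before blaming lethality, because duplicated homozygotes would type as heterozygotes. Crossing to a distinguishable null would work too.

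Only an abnormal result requires more. I would then sequence a homozygote's genome, looking for doubled coverage and about half mutant reads, and use coverage edges and junction reads to establish size and orientation. Short reads may not tell me which copy is mutant, so I would predict fragments from our rare site for each arrangement and run a pulsed-field Southern.

Next I would sequence homozygote cDNA and, lacking a mutation-specific antibody, quantify both proteins by targeted mass spectrometry with labelled normal and mutant peptides. Total output could look ordinary, and similar transcript signals need not mean similar protein amounts. I would also search the duplicated interval for other genes, including those within introns.

Today's paragraph will say only that the mutation is present and the fragments agree with correct targeting.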